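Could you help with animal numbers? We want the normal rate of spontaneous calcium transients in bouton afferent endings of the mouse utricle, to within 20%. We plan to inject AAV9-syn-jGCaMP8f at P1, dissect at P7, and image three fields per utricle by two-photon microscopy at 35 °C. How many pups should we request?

Your calculation depends on counting flashes from tiny structures that have had six days to make their reporter. When a source gives few photons, its weaker signals sink into noise. Every animal then errs in the same direction, so replication narrows the interval around a wrong mean.

If your boutons are dim, you could reach 20% precision and still report a rate several times too low. In afferent terminals of the pre-hearing cochlea, imaged in vivo, neonatal AAV-jGCaMP8f yields roughly a tenth of the transients detected with transgenic GCaMP6, probably because expression is weak. For the utricle, that is only a suspicion.

For a baseline, enough indicator matters more than a newer one, so begin with a pilot in Snap25-GCaMP6s pups, confirming that the boutons are clearly labelled in living tissue. Record each field for at least five minutes, and plot rate against resting brightness to see whether dim boutons seem quieter. If you still want the virus, run it alongside and require comparable rates. Otherwise, calculate your numbers from the variation between the transgenic pups.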